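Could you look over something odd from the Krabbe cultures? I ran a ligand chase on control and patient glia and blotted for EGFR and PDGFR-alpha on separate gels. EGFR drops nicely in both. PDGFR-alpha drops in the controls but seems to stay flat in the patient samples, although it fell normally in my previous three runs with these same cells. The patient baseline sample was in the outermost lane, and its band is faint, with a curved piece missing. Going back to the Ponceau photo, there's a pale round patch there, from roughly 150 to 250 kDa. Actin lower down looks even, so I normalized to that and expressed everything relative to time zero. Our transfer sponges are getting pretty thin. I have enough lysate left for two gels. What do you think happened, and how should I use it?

You almost certainly trapped an air bubble during transfer, helped by the thin sponges. The round Ponceau patch covers mature PDGFR-alpha, at about 180 kDa, but misses actin, so normalizing couldn't correct it. An artificially low time zero then inflated every later point and masked the drop. With three normal runs behind you, I'd exclude this patient curve and keep the Ponceau photo as the reason.

Before using any lysate, compare the later patient lanes outside the patch. If they decline, or are already as faint as the late controls, that supports normal degradation.

Then use one gel to repeat the full PDGFR-alpha time course for both control and patient, with the baselines in inner lanes and ladder or sample buffer at the edges. Replace the sponges, or add filter paper until the cassette is snug, assemble under buffer and roll out each layer. Check the Ponceau before adding antibody, and normalize to total protein. EGFR was on a separate gel and doesn't need repeating.

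Keep the remaining lysate frozen in case that transfer fails. If the patient signal stays flat on a clean membrane, use the last gel for phospho-PDGFR-alpha at the early time points to check that the ligand stimulated those cells, and repeat the chase with fresh PDGF-AA.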